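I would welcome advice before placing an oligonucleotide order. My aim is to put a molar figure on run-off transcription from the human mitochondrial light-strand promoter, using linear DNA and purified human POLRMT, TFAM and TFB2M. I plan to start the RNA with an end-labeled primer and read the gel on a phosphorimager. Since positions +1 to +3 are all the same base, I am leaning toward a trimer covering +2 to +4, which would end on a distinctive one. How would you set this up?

Order the +1 to +3 trimer instead. With your proteins and promoter, in reactions given one nucleotide, it primes efficiently and specifically, while the +2 to +4 trimer primes poorly. Dropping to a dinucleotide does not help. It slips and adds extra copies when fed the repeated nucleotide, and when fed only the +4 nucleotide it becomes the very trimer you were considering, a dead end.

Label the primer's 5′ end with phosphorus-32. Mix it at 10 µM with 100 nM template and all four nucleoside triphosphates at 500 µM each. Use a buffer of 10 mM HEPES (pH 7.5), 100 mM NaCl, 10 mM MgCl₂, 1 mM TCEP and 0.1 µg/µL BSA.

Add the activator TFAM first, trying several levels around 300 nM because too much inhibits. Next add the initiation factor TFB2M to 1 µM, and finally the polymerase POLRMT to 1 µM. Hold at 32°C for 5–15 minutes, choosing a time when RNA is still rising linearly. Separate the products on a denaturing gel without running off the primer. Your primed run-off concentration is that band's share of the lane's counts multiplied by 10 µM.

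A student copied on the reply asked, "Why does the dinucleotide make that dead end? Would you choose differently if the explanation were wrong?"

The expert answered, "It probably sits one position out of register, pairing at +2 and +3 so that +4 comes next. But leaving out the other nucleotides could itself force the side products, and I can't tell you that they form or lower the yield when all four are there. My choice doesn't depend on the explanation. Either way, the +1 to +3 trimer starts cleanly and gives full-length RNA, so order that one."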